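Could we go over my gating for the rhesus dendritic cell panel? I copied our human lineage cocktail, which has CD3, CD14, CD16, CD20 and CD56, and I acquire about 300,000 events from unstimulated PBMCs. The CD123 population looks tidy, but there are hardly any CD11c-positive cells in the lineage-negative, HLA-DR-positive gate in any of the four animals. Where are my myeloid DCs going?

Your lineage cocktail is most likely removing them. In rhesus, most CD11c-bright cells traditionally counted as myeloid DCs express CD16, and CD56 is found on monocytes and some DCs rather than being a good NK marker. The pDCs escape both, hence your tidy CD123 population.

Cut the cocktail to CD3, CD14 and CD20, and move CD16 to its own channel. The HLA-DR gate removes most NK cells, and you can add NKG2A if needed. Include CD1c too, because rhesus CD1c-positive DCs can be CD11c-dim or negative. Keep CD20 exclusion tight, since many B cells carry CD1c, and report the CD16-positive population separately, as it overlaps with nonclassical monocytes.

For a quick check, plot CD11c against lineage on all live HLA-DR-positive cells in your existing files. Bright CD11c confined to the lineage-positive side fits this explanation, and staining one animal with and without CD16 and CD56 will confirm it.

If CD11c is weak everywhere, suspect the clone, since not all human ones cross-react. S-HCL-3 and 3.9 are used in rhesus, but 3.9 needs divalent cations, so avoid EDTA during staining. Also make sure your scatter gate extends into the monocytes.

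Your 300,000 events should reveal the main population, though I'd collect a million for the CD1c subset.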